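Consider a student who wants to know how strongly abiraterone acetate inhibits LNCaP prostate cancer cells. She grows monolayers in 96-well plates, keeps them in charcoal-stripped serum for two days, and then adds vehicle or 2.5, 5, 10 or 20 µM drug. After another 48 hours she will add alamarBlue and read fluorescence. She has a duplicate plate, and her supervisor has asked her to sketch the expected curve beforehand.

Most people would draw a falling curve and label its axis "percent viable cells". Here the better prediction is a curve that climbs above vehicle, most clearly at 10 and 20 µM, while DNA and ATP hold steady or dip slightly. Fluorescence depends on both the number of cells and how much dye each reduces, and abiraterone acetate appears to increase the latter in androgen-deprived monolayers. Enzalutamide can do likewise. Wells containing only drug and dye give no warning, because the effect needs cells.

The student should therefore measure DNA on her duplicate plate and base her answer on that. After subtracting blanks, she expresses each readout as a fraction of its stripped-serum vehicle and calculates R = relative fluorescence / relative DNA at every dose. If R stays above one in independent experiments, she reports increased reducing activity per unit DNA. Only a rise in DNA or cell counts would justify reporting growth.

The evidence for this behaviour comes from one laboratory, so she should estimate its size from her own plates.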